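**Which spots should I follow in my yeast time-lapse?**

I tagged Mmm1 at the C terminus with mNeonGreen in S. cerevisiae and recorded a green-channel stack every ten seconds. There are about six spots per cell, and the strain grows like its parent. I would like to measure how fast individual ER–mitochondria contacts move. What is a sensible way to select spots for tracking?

Most people would start by keeping the bright, long-lived spots, but neither property has been shown to identify contacts. With C-terminally tagged Mmm1, expect one cell in four or so to contain spots that sit apart from mitochondria and other ERMES subunits, even when growth and counts seem fine.

Record new movies using tagged Mdm34 or Mdm12 plus a mitochondrial matrix label. If you stay with Mmm1, add the label and retain only spots that adjoin a mitochondrion in single slices throughout their tracks. Your existing movies measure only the movement of Mmm1 foci.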